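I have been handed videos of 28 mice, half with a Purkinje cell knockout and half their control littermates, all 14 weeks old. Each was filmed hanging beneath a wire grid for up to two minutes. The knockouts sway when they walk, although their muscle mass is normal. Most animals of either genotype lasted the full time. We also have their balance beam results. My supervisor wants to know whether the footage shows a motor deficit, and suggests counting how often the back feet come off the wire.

These mice are clumsy but strong enough to hang, which changes what a free back foot means. A healthy mouse climbs around and sometimes hangs by its forelimbs, probably because it can spare the support. An ataxic one tends to keep its hindpaws attached and stop. If I count releases as errors, I could make the controls look impaired.

I will have the files coded, then count each time the hindpaws leave while the forepaws hold, provisionally taking more as better. Missed grasps and grip loss straight into a fall get their own tally. So do forelimb releases, with no direction assumed.

I also need the number and total length of pauses, where more is worse. They may average under 3 s, so I will try a 1 s minimum and fix it on coded pilot clips. I will report latency and cutoff counts, though the ceiling limits their value.

The evidence for this reading is thin, so I will run Spearman correlations against beam missteps within each genotype. If frequent releasers stumble more, I must rethink.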